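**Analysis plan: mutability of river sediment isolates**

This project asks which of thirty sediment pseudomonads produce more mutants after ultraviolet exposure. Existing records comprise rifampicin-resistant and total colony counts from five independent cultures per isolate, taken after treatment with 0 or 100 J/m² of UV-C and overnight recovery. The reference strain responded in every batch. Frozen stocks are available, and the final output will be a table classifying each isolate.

**Existing records.** Clear increases will be accepted, although their size may be understated. All other isolates will be entered as "inconclusive; lower doses not tested". At 100 J/m², a sensitive isolate may leave too few survivors to reveal induction, even if it has several Pol V operons. A tolerant reference strain would give no warning of this.

**Further measurements.** Inconclusive isolates will be reassayed in mid-exponential phase at 0, 2, 5, 10, 20 and 100 J/m², alongside Pol V-positive and Pol V-negative controls. Medium, density and liquid depth will be fixed. Survival will be sampled directly from each suspension before overnight recovery in darkness. Because support for these doses comes from few strains, we will add smaller ones wherever the lowest gives peak induction or heavy killing.

**Calculation.** Mutant frequency will equal resistant cells divided by viable cells. Induction will equal the ratio of irradiated to unirradiated median frequencies, assessed by rank-based tests with Holm correction.

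**Classification.** Every entry will show dose and survival. "Not detected" will require a negative series that includes well-tolerated low doses. No entry will be taken as proof that Pol V is present or absent.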